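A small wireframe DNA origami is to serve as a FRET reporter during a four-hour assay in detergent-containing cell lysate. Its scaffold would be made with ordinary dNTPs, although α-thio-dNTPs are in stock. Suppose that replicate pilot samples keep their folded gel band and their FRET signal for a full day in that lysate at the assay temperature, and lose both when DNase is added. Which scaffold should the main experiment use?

The usable particles at time t number N × f × S(t), where N is the amount of scaffold, f the fraction folded and S(t) the fraction surviving. PCR yield measures only N. In serum, 20% α-thio substitution can raise S, whereas 35% or more can leave both f and S below their values at 20%.

Here the unmodified particle lasts a day, so S at four hours is already about 1. The greatest possible gain in survival, 1/S, is therefore also about 1, and substitution could reduce N. Use the ordinary scaffold.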